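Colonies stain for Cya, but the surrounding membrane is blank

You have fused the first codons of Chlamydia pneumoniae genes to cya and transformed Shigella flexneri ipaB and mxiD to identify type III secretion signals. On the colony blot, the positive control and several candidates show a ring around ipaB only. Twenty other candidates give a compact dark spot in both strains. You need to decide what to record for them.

Record them as pending and test all twenty in liquid culture. A ring specific to ipaB establishes secretion, but its absence cannot exclude it, even with good staining and working controls. Among strong candidates, more than half of the ringless fusions may prove secreted. Other sets may give fewer.

1. Grow both strains to exponential phase for every fusion lacking an ipaB-only ring, however blank it looked. Include known secreted and non-secreted fusions.
2. Separate pellet from supernatant, and concentrate the supernatant about 25-fold relative to the pellet.
3. Immunoblot both for Cya, avoiding saturation.
4. Reprobe for each construct. To exclude lysis, cAMP receptor protein must be confined to the pellet. To show that secretion works, IpaD must be in the ipaB supernatant.
5. Compute the secreted fraction, (S/c)/(S/c + P). S and P are the supernatant and pellet intensities, and c is the culture volume represented in the supernatant lane divided by that in the pellet lane. This matters because a negligible share of an abundant fusion can give a visible band. No cutoff has been validated, so compare with your reference fusions.
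6. Write "signal" if a clear share is released by ipaB but not mxiD. Write "no signal" if an expressed fusion is missing from the supernatant, or gives only a trace despite very high expression. Write "unresolved" if expression or a control fails, or if mxiD releases it too. Note the assay behind each call.
7. For remaining negatives, check the annotated start codon and compare orthologs. You may have fused the wrong segment, or the fusion may present a real signal poorly.

Prediction software misses many signals and cannot replace these steps. False positives appear uncommon, but verify this with fusions from cytosolic chlamydial proteins. A positive means that Shigella recognizes the signal, so delivery into host cells needs separate evidence.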